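About ten minutes in methacrolein is enough to anchor a cell to the swelling gel used in expansion microscopy. After several hours, compact structures such as centrioles expand much less than the gel, probably through overfixation, and their calculated sizes come out too small. A necessary treatment can thus have a best dose, above which it undermines its own purpose.

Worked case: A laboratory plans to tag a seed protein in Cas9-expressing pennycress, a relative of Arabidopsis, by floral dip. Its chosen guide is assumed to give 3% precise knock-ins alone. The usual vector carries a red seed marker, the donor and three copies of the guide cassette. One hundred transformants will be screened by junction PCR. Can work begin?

The dose has again been set high without a lower one for reference. Guide copies correspond to time in the anchor, and exact insertions to fully expanded structures, so the screen may deliver fewer than forecast.

The plan needs revising. In Arabidopsis, surplus cassettes of a good guide can shrink precise yield severalfold, with no gain in cutting and little change in junction positives. The mechanism is uncertain and laboratories report differing outcomes, so pennycress needs its own check. Make one cassette the main construct, screen at least 100 transformants, and run the triple version for comparison. Score both by correct full-length products from primers outside the two homology arms.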